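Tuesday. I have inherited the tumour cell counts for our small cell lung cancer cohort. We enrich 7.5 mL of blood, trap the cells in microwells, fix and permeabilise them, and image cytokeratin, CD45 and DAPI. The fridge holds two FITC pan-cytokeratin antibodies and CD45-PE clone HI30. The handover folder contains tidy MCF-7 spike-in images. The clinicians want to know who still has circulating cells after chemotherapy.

MCF-7 is rich in cytokeratin, whereas these tumours may have very little. Mixing both FITC reagents buys me isoform coverage, but nine in ten dim cells could stay invisible. I need more light per binding site. I'll apply unlabelled CK3-6H5, AE1 and AE3, wash, and follow with an IgG1-specific Alexa Fluor 488 secondary. That rules out HI30, which is IgG1 and would turn leukocytes green, so I'll order the IgG2a clone 5B1. Patient performance is uncertain, and my first check will be both stains on matched spikes of a dim line.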